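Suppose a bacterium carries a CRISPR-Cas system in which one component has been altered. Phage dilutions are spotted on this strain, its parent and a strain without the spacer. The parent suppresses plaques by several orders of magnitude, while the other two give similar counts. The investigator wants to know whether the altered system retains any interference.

A plaque arises from repeated infections. If enough succeed, it still appears, so partial defence can plausibly score as none, whatever the parent's range. A transformant requires establishment in one cell, so each plasmid destroyed can cost a colony.

Therefore, induce the system before making cells competent, and transform target, escape-mutant and empty plasmids separately. Dividing efficiencies cancels competence: I = log10(empty/target). Subtracting the no-spacer value corrects for DNA quality. Reproducibly positive I, with escape matching empty, shows activity. Direct evidence for this advantage is sparse, so include a known weakened control.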